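Dear student,

When an inhibitor disturbs two processes that feed one measurement, we tend to charge the whole change to the one on the label.

Fucoidan is meant to block the receptors through which macrophages swallow coated nanoparticles. For unknown reasons, high doses can also stimulate uptake of bare particles, so a real receptor contribution may seem to vanish.

Guanidine misleads in the other direction. It inhibits the yeast chaperone Hsp104, but at room temperature it can also stall growth, perhaps through sterol synthesis. A dispensable protein then looks essential. Keep both in mind for your project.

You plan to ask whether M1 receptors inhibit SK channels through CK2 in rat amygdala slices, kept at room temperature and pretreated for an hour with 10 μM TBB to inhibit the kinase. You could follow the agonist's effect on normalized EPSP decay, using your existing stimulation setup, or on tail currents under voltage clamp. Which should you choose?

Decay, like uptake or growth, pools several influences, and TBB may touch more than one. Unlike those examples, though, the danger is a lack of headroom: a drug that stretches the EPSP first could mask your agonist, and you would wrongly declare CK2 necessary.

In hippocampus, CK2 inhibitors can do just that, even with SK blocked. With TBB, the normalized response can disappear, with the altered baseline hidden, although the agonist still inhibits SK current. Not every lab agrees, and the amygdala may differ, so see whether 20–30 minutes of TBB slows decay in apamin.

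Choose the tail currents. Use perforated patch with 1 μM TTX and 10 μM XE-991, stepping from −50 to +10 mV for 100 ms. Record baseline, agonist and finally 100 nM apamin. Subtract the apamin-resistant current, then ask whether a larger fraction survives the agonist in TBB than in vehicle.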